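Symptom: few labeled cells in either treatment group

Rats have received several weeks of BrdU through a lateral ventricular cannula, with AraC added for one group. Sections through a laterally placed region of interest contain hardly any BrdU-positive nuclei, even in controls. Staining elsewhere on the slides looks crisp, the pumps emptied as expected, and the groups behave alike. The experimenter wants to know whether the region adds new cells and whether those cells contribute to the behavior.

A BrdU count includes only cells whose DNA was copied while the label was available to them or their progenitors. Ventricular BrdU mainly reaches progenitors near the ventricles, even over four weeks, and the same appears true of AraC. Both are probably cleared before they penetrate far. Sparse lateral labeling therefore does not establish that new cells are absent, and unchanged behavior does not establish that they are unnecessary.

To correct the experiment, take these steps.

1. Establish where the region's progenitors divide. If nobody knows, assume that ventricular delivery misses them until you show otherwise.

2. Take BrdU out of the pump. Inject it intraperitoneally in both groups, once daily for the whole treatment period. General practice suggests 50–200 mg/kg. Select the lowest dose that produces dependable counts without slowing growth. Injections capture only some divisions, so use the counts as relative measures.

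3. Test AraC against vehicle under this labeling schedule before repeating the main experiment. This step is essential, because restoring the label does nothing to extend the inhibitor's reach.

4. Count the target and a periventricular positive control, such as the anteroventral periventricular nucleus, in the same brains.

5. For each region, compute knockdown = 1 − (mean AraC count ÷ mean vehicle count). A value near zero means little or no suppression.

6. Continue if both regions show knockdown. Check delivery and dose if neither does. If only the control region does, the pump is working but probably missing the target's progenitors. Change the target, or move to local infusion and validate that route in turn.

Interpret unchanged behavior only after demonstrating knockdown in the target itself. The evidence for limited reach is preliminary and qualitative, and it defines no safe distance from the ventricle. Repeat the two-region check for any new region, dose or species.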